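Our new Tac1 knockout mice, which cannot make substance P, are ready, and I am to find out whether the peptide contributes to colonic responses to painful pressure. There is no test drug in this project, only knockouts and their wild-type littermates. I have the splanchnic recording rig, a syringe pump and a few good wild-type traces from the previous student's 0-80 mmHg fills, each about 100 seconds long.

Most people would reuse those fills and compare genotypes. But deleting a peptide faces the same problem as inhibiting its release: the brief response has no detectable substance P component to lose. Matching curves would tell me little.

I will suppress contractions with 10 µM each of atropine and nifedipine, then pump at 1 mL/h. Each colon gets two gentle ramps to 40 mmHg and one to 120 mmHg, with the rate settled in pilots so that the last takes around 10 minutes. My measure is 100 × (firing − resting firing) / (second gentle ramp's peak increase), compared by curve area.

Knockouts might lose about a third, but that expectation rests on limited pharmacology. I will check that 10 µM aprepitant lowers wild-type firing before believing any negative result. The deletion is present during the references too, so I must also compare raw reference responses, compliance and separate brief ramps. Finally, Tac1 also encodes neurokinin A, and 120 mmHg is beyond the physiological range, so both facts will qualify my conclusion.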